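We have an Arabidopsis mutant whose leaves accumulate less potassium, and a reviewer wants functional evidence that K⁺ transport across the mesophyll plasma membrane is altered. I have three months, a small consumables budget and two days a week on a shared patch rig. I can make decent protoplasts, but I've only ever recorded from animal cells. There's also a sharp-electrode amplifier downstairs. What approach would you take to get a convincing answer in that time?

I would use whole-cell patch clamp on mesophyll protoplasts, comparing the mutant with wild type and, if available, a complemented line or second allele. It tests the right membrane directly and builds on your skills. Sow staggered batches now, spend three weeks learning on wild type, collect data for seven, and keep the rest in reserve.

Start with a bath of 10 mM K-gluconate, 1 mM CaCl₂, 2 mM MgCl₂ and 10 mM MES at pH 5.8. For the pipette, use 150 mM K-gluconate, 2 mM MgCl₂, 5 mM EGTA, 2 mM MgATP and 10 mM HEPES at pH 7.2. Adjust with sorbitol to about 500 and 520 mOsm respectively. Use 5 to 10 MΩ pipettes, and expect seals to take minutes, with perhaps one attempt in four succeeding. Sealing in 10 mM Ca²⁺ helps.

Hold near -60 mV and apply two-second steps from -180 to +80 mV. The outward rectifier usually dominates, while inward currents are small and easier to see in 50 mM K⁺. Confirm selectivity from tail-current reversal at two K⁺ concentrations, correcting for junction potentials, and show block by Ba²⁺ or TEA. Compare current densities from 10 to 15 cells per genotype across at least three preparations, alternating genotypes each day.

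If your practice cells go whole-cell before forming a gigaseal, a negative hold can make the inward current grow until you lose them. See whether they last longer at a 0 mV command, allowing ten minutes to settle and returning there between sweeps. Skip leak subtraction, since K⁺ channels stay open there, and use the same hold for all genotypes.

On other days, use the sharp-electrode amplifier to measure mesophyll membrane potential in leaf pieces in 0.1, 1 and 10 mM K⁺. An altered depolarization supports a change in K⁺ permeability in intact tissue. Make this your main approach if seals are still rare after a month.

If the gene suggests a carrier, or the currents look normal, prioritize Rb⁺ uptake into protoplasts, measured by ICP, because carrier currents may be too small to resolve by patching.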